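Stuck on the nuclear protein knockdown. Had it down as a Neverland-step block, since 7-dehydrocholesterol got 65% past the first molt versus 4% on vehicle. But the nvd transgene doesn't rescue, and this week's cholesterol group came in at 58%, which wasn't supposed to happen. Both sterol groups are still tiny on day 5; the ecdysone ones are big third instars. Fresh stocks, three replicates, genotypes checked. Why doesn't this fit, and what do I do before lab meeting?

It doesn't fit because one molt on a sterol doesn't locate the block. RNAi leaves some activity, so extra substrate can push even a broadly weakened pathway through the first molt. Your tiny sterol larvae, beside big third instars on ecdysone, show only partial compensation. Nvd converts cholesterol to 7-dehydrocholesterol, so a block there predicts full rescue by the product but not the substrate. Your 65% and 58% look alike, and the failed transgene agrees.

My best bet is that the protein supports expression of several ecdysone enzymes, although a single leaky step after 7-dehydrocholesterol could look the same. Alternatively, the gland itself is small or unhealthy. The ecdysone rescue fits all three. A simple supply defect is less likely, since cholesterol should then restore nearly normal development.

Before lab meeting, stage the existing larvae by mouth hooks and spiracles, photograph the groups together, and plot furthest stage reached for each replicate, comparing each sterol's third instar fraction with ecdysone's. If there is time, examine a few ring glands with DAPI for size and nuclear appearance. Present it as an ecdysone deficiency with partial sterol rescue and the step unresolved.

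Next, run qPCR for nvd, spok, sro, phm, dib and sad against stage-matched controls. Use dissected ring glands, since a small gland alone lowers whole-body values. Delaying RNAi until second instar with temperature-sensitive Gal80 gives you third instar glands. Several reduced transcripts would favor a broad regulator, while sterol accumulation by filipin staining would reopen trafficking. Follow future feedings through pupariation, with nvd and Npc1a RNAi as references for Neverland and supply defects. Add 5β-ketodiol and 5β-ketotriol if obtainable: a sharp jump to full rescue marks the last limiting step, while gradual improvement suggests a broad reduction.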